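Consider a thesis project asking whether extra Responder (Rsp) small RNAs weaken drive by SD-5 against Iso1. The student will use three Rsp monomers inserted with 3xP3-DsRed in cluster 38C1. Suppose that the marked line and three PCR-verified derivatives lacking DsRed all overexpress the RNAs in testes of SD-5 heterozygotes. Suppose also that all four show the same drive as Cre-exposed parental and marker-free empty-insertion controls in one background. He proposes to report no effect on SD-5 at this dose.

**1. When does an unchanged drive score from this insertion mislead?**

It misleads when the marked allele is tested against SD-Mad and taken at face value. The DsRed cassette masks the weakening of that haplotype's drive, although sequencing shows raised Rsp small RNAs. How it does so remains to be worked out. A null resting only on a marked allele therefore calls for Cre excision, PCR to show that the marker has left and the insert has stayed, and a new round of crosses.

**2. Does that concern undermine his reading?**

It does not, because the derivatives without DsRed give the same answer. However the cassette acts, it cannot hide anything in flies that lack it. Agreement among independent lines and the Cre-exposed parent addresses background changes from the crosses, and the empty insertion controls for disturbing the cluster. The outcome also fits the known behavior of SD-5, which does not deplete Rsp small RNAs and is unaffected by this insertion even after excision.

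The mild weakening of SD-5 by Kipferl knockout is no objection either. That mutation affects other repeats, and it would bear on Rsp small RNAs only once replicated sequencing showed them rising in testes of the assayed genotype.

**3. How should he finish the analysis?**

First, he should calculate each male's transmission as SD-5 progeny divided by total progeny. Second, he should compare insertion lines with controls, treating fathers as the replicates. Third, he should give each difference with a confidence interval, so that readers can see how large an effect is excluded. Fourth, he should state the small RNA increase in the marker-free males, since that defines the dose tested. Fifth, he should name the haplotype in the conclusion, because SD-Mad responds differently. He should then report, as proposed, that this dose of Rsp small RNAs has no detectable effect on SD-5 drive against Iso1.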